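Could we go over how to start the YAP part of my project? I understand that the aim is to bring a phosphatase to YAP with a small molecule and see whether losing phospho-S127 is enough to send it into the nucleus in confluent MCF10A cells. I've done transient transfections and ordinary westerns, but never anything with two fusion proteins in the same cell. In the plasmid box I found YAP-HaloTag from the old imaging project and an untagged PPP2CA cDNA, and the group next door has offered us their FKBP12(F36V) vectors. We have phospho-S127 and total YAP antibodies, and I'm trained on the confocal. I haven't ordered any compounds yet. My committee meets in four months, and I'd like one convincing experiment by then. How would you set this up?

I would recruit FKBP12(F36V)-tagged PP2A to YAP-Halo in stable lentiviral pools, since MCF10A cells transfect poorly.

- In month one, sequence YAP-Halo to exclude an S127A mutant. Order a Halo-FKBP12(F36V) bridge such as PhosTAC7, its inactive control and free FKBP ligand. Tag PPP2CA at the N terminus, because its C terminus is needed for assembly, and make an inactive H59Q version. PPP2CA often expresses poorly, so also tag PPP2R1A, the PP2A scaffold. As a backup, clone YAP-bromoTAG and find a source of BDPIC, a non-covalent bridge to the same phosphatase fusions.
- In month two, co-transfect HEK293T cells and try 0.1, 1 and 5 µM PhosTAC7 for 2, 8 and 24 hours. Pick the fusion that best lowers phospho-S127 relative to total YAP-Halo. Check total against a loading control too, because Halo bridges can deplete some targets without dephosphorylating them. If YAP-Halo fades or neither fusion works, try YAP-bromoTAG with 100 nM BDPIC for two hours. Failing that, move the tag or try PP1.
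- In month three, make MCF10A pools using two selection markers. Keep tagged YAP low and confirm that it is cytoplasmic at confluence.
- In month four, run three replicates pairing westerns with nuclear-to-cytoplasmic ratios. Include vehicle, inactive compound, ligand competition and, if using PPP2CA, the mutant. Sparse cells are your positive control.

Image with an antibody to the tag, since PhosTAC7 blocks fluorescent Halo ligands. Also test YAP-S127A early: if it stays cytoplasmic at confluence, losing that phosphate alone is probably insufficient. PP2A may strip other sites too, so your committee will want that comparison.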